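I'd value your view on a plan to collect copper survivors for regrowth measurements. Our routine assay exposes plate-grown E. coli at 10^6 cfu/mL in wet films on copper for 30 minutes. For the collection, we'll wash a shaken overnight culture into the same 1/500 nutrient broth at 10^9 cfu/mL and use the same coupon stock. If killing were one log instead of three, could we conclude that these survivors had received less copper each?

That inference divides an amount of agent by a number of cells, in a system where the amount isn't fixed. Where uptake can be made good from a reservoir, adding recipients needn't reduce what each one gets.

Your reservoir is the coupon, which probably tops up the dissolved ions while also killing cells that touch it. You would also have another explanation available, because cells from liquid culture withstand copper better than cells from plates. You could end up describing your survivors as lightly dosed when they were simply hardier, and misreading all their regrowth curves.

So that result wouldn't establish a lower dose. Agar-grown E. coli on copper metal can lose about the same number of logs anywhere from 10^5 to 10^9 cfu/mL, while growth method and contact time have much greater influence.

Harvest the collection inoculum from plates and keep the 30 minutes. At three logs, a 0.4 mL film should leave about 400,000 survivors. Experience elsewhere is mixed, so verify this with 10^6, 10^7.5 and 10^9 cfu/mL made from one suspension and run together against inert controls, using three or more independent cultures. Only a decline in killing within that series would point to protection by crowding.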